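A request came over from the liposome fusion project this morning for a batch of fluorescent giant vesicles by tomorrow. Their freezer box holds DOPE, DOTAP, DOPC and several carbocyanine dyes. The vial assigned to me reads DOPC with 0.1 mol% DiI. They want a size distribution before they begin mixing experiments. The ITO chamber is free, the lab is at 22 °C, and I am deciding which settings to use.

I will swell this batch at room temperature with our ordinary DOPC settings, having checked the full composition on the vial. What I need is a film that is both fluid and lamellar, and this one is both at 22 °C.

The other contents of that box made me pause. Equimolar DOPE/DOTAP loaded with about 5 mol% aromatic dye can form connections between its bilayers at ambient temperature. That is the likely reason it has to be electroformed near 3 °C and cannot be rescued by a stronger field alone. My vial, though, is DOPC, which readily forms separate bilayers, and its DiI is only a trace. Chilling would solve nothing here, and borrowing the cold, strong-field conditions could make the vesicles smaller, shifting the very distribution they asked for.

So I will spread and vacuum-dry the film, add sucrose, and run the standard program on the bench. Once the vesicles have sunk in glucose of equal osmolarity, I will image them and send over the diameters.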